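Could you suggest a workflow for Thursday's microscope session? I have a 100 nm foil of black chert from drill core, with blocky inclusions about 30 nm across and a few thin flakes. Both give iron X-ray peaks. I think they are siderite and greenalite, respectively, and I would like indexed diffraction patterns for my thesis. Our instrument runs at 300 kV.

Spend the first part of your session letting the beam amorphize the quartz around each inclusion. It loses its crystallinity sooner than either candidate. At low dose it would dominate your patterns, and crossing out its spots would still leave extras from electrons diffracted by both crystals.

1. Calibrate on fresh quartz at 4.26 and 3.34 Å. Finish any texture imaging or iron valence work, since the change is permanent.
2. Practice on a spare inclusion, as there is no established dose.
3. Save a starting pattern, then expose the target and all the quartz in the selected area. Begin at normal imaging brightness and condense slowly if needed, never to full focus.
4. Check periodically, stopping once the quartz gives only a halo near 4 Å and the inclusion's spots remain sharp. They should not have moved.
5. Now tilt and collect the patterns you will index.

Siderite should give 3.59, 2.79, 2.35 and 1.73 Å. Call the flakes greenalite only if edge-on views show both 7.2 Å layers and a superlattice near 23 Å.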